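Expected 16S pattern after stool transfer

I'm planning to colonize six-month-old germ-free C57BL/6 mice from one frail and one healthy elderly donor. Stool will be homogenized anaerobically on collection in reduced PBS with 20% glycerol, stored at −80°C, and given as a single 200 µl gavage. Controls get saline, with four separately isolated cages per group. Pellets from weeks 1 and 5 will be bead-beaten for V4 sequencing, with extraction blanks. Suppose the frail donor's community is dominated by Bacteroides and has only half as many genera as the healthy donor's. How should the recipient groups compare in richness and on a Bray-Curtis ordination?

Let's follow the stool and see whether anything could erase a twofold difference in genera. Reduced PBS and anaerobic homogenization protect the oxygen-sensitive organisms. Freezing kills some cells, and unevenly, but we would need to lose about half the healthy donor's genera while sparing the frail donor's. With 20% glycerol, −80°C storage and one prompt thaw, that is unlikely.

Glycerol is also an osmotic agent and a bacterial substrate, but we give roughly 40 µl once, equally to both donor groups, and it is gone long before week 1. Separate isolation keeps the communities from mixing, and bead-beating opens the tough Gram-positives we might otherwise undercount. Extraction reagents and sterilized chow contribute a little DNA, which is negligible in colonized pellets but can give saline controls spurious richness.

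So we expect lower richness in the frail-donor recipients, probably with abundant Bacteroides. Both groups will lose some human taxa, so the gap needn't be exactly twofold. On Bray-Curtis, we should see two clusters separated by donor at both weeks, with smaller cage differences and some drift over time. Saline controls should yield almost no bacterial DNA, so we compare them with the blanks and leave them out of the richness ranking.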